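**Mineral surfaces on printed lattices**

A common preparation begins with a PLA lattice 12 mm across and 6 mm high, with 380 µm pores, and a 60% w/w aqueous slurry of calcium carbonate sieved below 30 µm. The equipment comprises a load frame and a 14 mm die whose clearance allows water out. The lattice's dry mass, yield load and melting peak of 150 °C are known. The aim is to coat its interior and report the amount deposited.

Successful filling depends on a rapid stroke. Cover the lattice with slurry and advance the plunger at 100–200 mm/min under displacement control, stopping at a force below yield. Test for overshoot on a spare and correct it by lowering the stop trigger.

Conventional testing rates of 1–5 mm/min produce the same peak load but little coating, although the pores are over ten times wider than the particles. The likely cause is that water has time to leave, making the slurry too viscous to penetrate. Neither expelled water nor the load reading proves that filling has occurred.

Heat the lattice in its packed powder at 155 °C for 45 minutes. After cooling, sonicate it in water for 30 minutes and dry it. The coating fraction is (final mass − initial mass)/final mass, and should be roughly 6–8%. Confirm interior coverage on a section.

The penalty for slow pressing has not been quantified, and its mechanism is unproven. For a new die, locate the plateau in mass gain by changing speed alone.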